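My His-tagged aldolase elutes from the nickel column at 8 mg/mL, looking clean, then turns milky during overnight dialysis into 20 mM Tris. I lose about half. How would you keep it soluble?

The likeliest cause is losing the salt. Keep 300 mM NaCl and 10% glycerol in the Tris, and dilute the eluate to about 2 mg/mL before exchanging it. Use a desalting column if you have one, since it takes only minutes.

Next, check the pH, which should sit at least a unit from the calculated pI. Set it at working temperature, because Tris rises by about 0.6 units between the bench and the cold room. Leached nickel can also bridge His-tags as the imidazole leaves, so add 1 mM EDTA to the fractions, followed by 0.5 mM TCEP if there are free cysteines. Skip EDTA for a metal-dependent class II aldolase, or restore its metal afterward.

To tell these apart, exchange small aliquots into Tris alone, Tris with salt, and the salted buffer with a shifted pH, EDTA or TCEP. Leave them cold overnight, spin, and measure protein and activity in the supernatants. If everything clouds, try 50 mM each of arginine and glutamate and stay near 1 mg/mL, or cleave the tag if the construct allows.

Spin down the current batch and add salt to the supernatant now. That half is probably usable if its specific activity is normal, while the pellet is rarely worth rescuing.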